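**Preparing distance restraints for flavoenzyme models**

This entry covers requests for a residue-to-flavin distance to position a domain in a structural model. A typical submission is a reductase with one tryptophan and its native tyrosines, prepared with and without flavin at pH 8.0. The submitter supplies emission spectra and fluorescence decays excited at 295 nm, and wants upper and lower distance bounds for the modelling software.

Light at 295 nm excites tyrosinate as well as tryptophan. Some protein tyrosines have pKa values of 7-8, so they can be half ionized or more at pH 8. Their emission at 340-345 nm overlaps that of tryptophan, and a distance calculated from the mixed decay may describe no real residue.

1. **Measure a tryptophan-free variant first.** Match the concentration, pH and settings, with and without flavin. This step matters most, because neither buffer subtraction nor a single band establishes the donor's identity. If emission is negligible, go to step 5 using tryptophan.
2. **Investigate any emission.** Titrate the variant's absorbance at 295 nm against pH beside free tyrosine, and fit the pKa. A rise near pH 8 suggests tyrosinate, but this evidence is indirect, so exclude impurities, unfolding and flavin changes. Subtracting the variant's signal is only approximate, since mutation can alter it.
3. **Label the site with 7-azatryptophan.** Grow and wash a tryptophan auxotroph, starve it for about 30 minutes to deplete tryptophan, and supply the analogue before inducing.
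4. **Verify the probe.** Excite at 310-320 nm and collect near 380 nm. Unlabelled enzyme must give no band, and labelled enzyme must keep its activity and kinetics, so that the restraint describes one site in a working protein.
5. **Assess rotation.** Fit the anisotropy to r(t) = r₀exp(−t/θ). A θ near 1 ns indicates mobility, while a value matching overall tumbling indicates a fixed donor, whose orientation matters more.
6. **Calculate the distance.** Obtain E = 1 − τDA/τD from donor lifetimes with and without flavin. Then use R = R₀(1/E − 1)^(1/6), with the half-transfer distance R₀ for the donor actually used. Cross-check against enhanced flavin emission, because removing flavin can change the structure.
7. **Set the bounds.** R₀ scales with the sixth root of κ², and the usual 2/3 assumes free rotation. Using 0.02 roughly halves the distance, so supply a range for a fixed donor.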